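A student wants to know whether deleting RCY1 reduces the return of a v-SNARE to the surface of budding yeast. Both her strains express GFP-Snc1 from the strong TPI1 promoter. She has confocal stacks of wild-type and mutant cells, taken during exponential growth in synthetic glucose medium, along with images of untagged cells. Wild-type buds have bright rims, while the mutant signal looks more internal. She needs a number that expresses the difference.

Keep GFP-Snc1 and compare the fraction of its fluorescence at the plasma membrane. Switching to Snc2 matters when weakly expressed Snc1 becomes diffuse during acetate starvation and stops revealing compartments. These cells are growing and express the reporter strongly, so the standard recycling assay applies.

The measure follows from the protein's itinerary. Exocytosis delivers Snc1 to the surface, endocytosis removes it, and recycling sends it out again. Let S be the surface signal and I the internal signal. If synthesis and degradation are slow relative to cycling, the two flows balance:

k_in × S = k_out × I.

Here k_in and k_out are the rate constants for uptake and return. Rearranging gives the surface fraction:

F = S / (S + I) = k_out / (k_in + k_out).

Slower return therefore lowers F. Subtract background using the untagged cells, sum the fluorescence in a thin peripheral shell, and divide by the whole-cell total. Compare cells with similar bud sizes across independent cultures. A lower F in the mutant supports impaired recycling, provided uptake has not accelerated.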